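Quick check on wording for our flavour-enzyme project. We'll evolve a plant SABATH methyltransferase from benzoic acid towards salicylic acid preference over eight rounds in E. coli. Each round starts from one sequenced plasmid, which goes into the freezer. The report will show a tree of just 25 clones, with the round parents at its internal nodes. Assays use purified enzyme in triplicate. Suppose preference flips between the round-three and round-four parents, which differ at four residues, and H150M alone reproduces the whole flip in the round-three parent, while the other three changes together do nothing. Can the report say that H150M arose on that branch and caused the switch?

Your sentence makes a historical claim and a causal one, and they rest on different evidence. For the history, the usual worry with a tree of only 25 clones is that its internal nodes are inferred, so sparse sampling or repeated mutations could put a change on the wrong branch. Your nodes are actual plasmids, sequenced and frozen, and each round passes through just one of them. Adding more clones would not alter which parent first carried methionine at position 150.

Histidine to methionine does require all three bases of the codon to change. That would be unusual in one round of error-prone PCR, though unremarkable with codon-level mutagenesis. Either way, your sentence makes no claim about the mutational route. It places the change between two consecutive parents whose sequences you know directly.

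For causation, the concern is that H150M might have hitchhiked with the real cause, or needed help from the other three changes. Your constructs answer both points. It gives the whole flip alone, while the other three together give none. Its effect could depend on substitutions from earlier rounds, but you tested it in the round-three parent, which is exactly the background relevant to this branch. Such dependence would matter only if you claimed that it switches the wild-type enzyme or other SABATH proteins.

That leaves the measurement. Purified enzyme removes differences in expression and host metabolism, and an error in active enzyme concentration would scale both activities together without reversing the preference. Triplicate assays are reasonable for a full reversal seen in both the evolved parent and the single mutant.

Yes, you can say it with confidence on those results: "H150M arose on the branch between the round-three and round-four parents and caused the switch in preference from benzoic acid to salicylic acid."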